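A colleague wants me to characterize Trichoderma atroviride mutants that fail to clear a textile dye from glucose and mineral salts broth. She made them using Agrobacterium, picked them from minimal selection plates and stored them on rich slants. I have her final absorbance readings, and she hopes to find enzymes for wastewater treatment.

A flask will also stay colored if hardly anything grows in it. Minimal selection can let nutrient-requiring mutants through, possibly because neighboring cells feed them, and this assay would flag nearly every one. Even rare survivors could therefore be common among her hits.

Before discussing enzymes, I will single-spore the strains, exclude bacterial contamination and compare washed, equal inocula with the parent in separate rich and mineral salts cultures. Those that thrive only in rich medium get amino acids, vitamins or nucleobases. Recovery of growth and dye removal together would point to nutrition.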